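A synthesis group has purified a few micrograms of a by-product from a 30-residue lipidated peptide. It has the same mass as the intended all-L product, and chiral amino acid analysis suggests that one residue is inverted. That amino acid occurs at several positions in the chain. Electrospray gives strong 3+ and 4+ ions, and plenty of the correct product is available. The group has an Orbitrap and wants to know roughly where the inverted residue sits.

The usual approach is to fragment the lower charge, reasoning that less mobile protons preserve stereochemical differences, and to accept it if the ladder is complete. But 3+ can fragment well while revealing nothing about the site. A ladder shows only that bonds break.

Consider how the data arise. Inversion changes no masses, so it can only alter how the signal is shared among competing cleavages. Whether that share changes depends on precursor charge, for reasons that are unknown. For a peptide like this, isolate 4+. The evidence comes from one peptide on one instrument, so compare charges on a known central epimer if you have one.

Collision energy also affects the competition. Start HCD at 20% normalised energy and tune for contrast between samples, expecting it to fade by about 40%.

Intensities fluctuate, so collect about twenty spectra each of by-product and reference under identical conditions. Match b and y ions within 10 ppm, keeping fragment charges separate. Overall signal depends on the amount sprayed, so remove that factor in each spectrum:

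I = fragment intensity / sum of all matched fragment intensities.

Subtracting the reference then removes the cleavage preferences that both peptides share:

ΔI = mean I(by-product) − mean I(reference).

Calculate this for each doubly charged y ion, the most informative series, and apply a t-test to the replicates. Independent reference runs should give ΔI near zero.

Plot ΔI along the chain and find the strongest significant gain. Since y(n) holds the last n of N residues, it arises from cleavage after residue N − n. The favoured cleavage lies about one or two bonds C-terminal to the D-residue, so a gain at y13 would suggest residue 17 or 16. Report a window of about three residues and confirm with a synthetic epimer. Expect this only for central sites, because a flat profile leaves inversion near either end open.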